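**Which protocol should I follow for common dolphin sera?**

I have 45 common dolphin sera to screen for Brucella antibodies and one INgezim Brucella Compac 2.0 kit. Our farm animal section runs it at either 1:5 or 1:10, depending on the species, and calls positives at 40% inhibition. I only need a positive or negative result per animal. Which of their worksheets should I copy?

Both worksheets use livestock dilutions, and dolphin serum that concentrated can block the kit's antibody without Brucella exposure. Expect around a fifth of true negatives to react at 1:5, and several percent at 1:10.

Use 1:20 instead (5 µL serum plus 95 µL diluent in the well), still reading at 40%. Going on to 1:40 starts to cost you infected animals.

The evidence for 1:20 is thin, so run known-negative and culture-confirmed dolphin sera at all four dilutions. Keep whichever detects the most positives without flagging any negatives.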